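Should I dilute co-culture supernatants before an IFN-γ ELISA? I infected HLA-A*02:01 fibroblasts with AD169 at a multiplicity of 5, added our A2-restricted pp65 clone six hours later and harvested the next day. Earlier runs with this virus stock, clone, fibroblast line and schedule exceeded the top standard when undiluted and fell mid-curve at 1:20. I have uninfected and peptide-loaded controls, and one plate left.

Most people would reuse 1:20 and bracket it, and that is right here.

Earlier results become a poor guide when you move from AD169 to a clinical-like strain such as TB40-BAC4. There, A2-restricted pp65 recognition can fall to background when T cells first arrive at 48 hours, probably because a smaller pp65 supply lets US11 suppress presentation. Reports on that are mixed, so anyone switching should pilot their own conditions and read supernatants undiluted.

You are still using AD169, which delivers abundant pp65, and your stock, cells and schedule are unchanged. Your previous runs are therefore a sound guide.

Run the infected and peptide-loaded samples at 1:10, 1:20 and 1:40, with the uninfected samples undiluted and a fresh standard curve. Take the readings within the curve and multiply by their dilution factors. Then report (infected − uninfected) / (peptide-loaded − uninfected). There is no need to spend your remaining wells on undiluted infected samples.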